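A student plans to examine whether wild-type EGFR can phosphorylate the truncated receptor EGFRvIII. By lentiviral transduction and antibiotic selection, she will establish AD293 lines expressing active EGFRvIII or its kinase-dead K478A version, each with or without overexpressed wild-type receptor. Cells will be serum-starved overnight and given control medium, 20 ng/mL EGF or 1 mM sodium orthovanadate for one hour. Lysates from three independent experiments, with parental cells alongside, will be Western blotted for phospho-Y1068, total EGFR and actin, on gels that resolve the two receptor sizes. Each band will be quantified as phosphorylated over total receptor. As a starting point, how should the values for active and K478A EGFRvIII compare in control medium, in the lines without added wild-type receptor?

I'll begin with what puts phosphate on this site. EGFRvIII lacks part of the extracellular domain but retains the tail containing Y1068, and it is active without ligand. K478A removes the catalytic lysine, so that version can be phosphorylated only by another kinase.

Could separately selected lines mislead me through different expression levels? They might easily differ severalfold, but dividing by total receptor in the same band largely corrects for that, provided the signals are unsaturated and the total antibody recognises a retained epitope. Density can also affect phosphorylation per receptor, but the active construct would have to be barely expressed to resemble a dead kinase, and the total blot would reveal that.

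Next I ask whether the handling could phosphorylate the dead receptor. AD293 cells have a little endogenous EGFR, but starvation removes serum ligands, and fresh serum-free control medium should give at most a brief disturbance that fades within the hour. Any transduction additive is long gone, and the selection antibiotic has no expected action at this site. Vanadate in the lysis buffer preserves phosphate, while cold, dilution and chelation of magnesium prevent appreciable new addition. Endogenous receptor or other kinases might therefore leave a trace, but hardly enough to match an overexpressed active kinase.

Could handling erase the active signal instead? Starvation does not switch off a ligand-independent receptor, and prompt lysis with phosphatase inhibitors should retain its phosphorylation. Milk blocking can worsen phosphoprotein blots, but it would affect both samples alike.

I expect active EGFRvIII to give a clear basal phospho-Y1068 to total ratio, with K478A far lower and at or near background despite a readily visible total band. That low baseline is what she needs to detect phosphorylation of the dead mutant by added wild-type receptor.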